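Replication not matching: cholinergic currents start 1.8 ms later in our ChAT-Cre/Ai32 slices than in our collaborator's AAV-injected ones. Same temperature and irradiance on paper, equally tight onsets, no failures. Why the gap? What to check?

My best bet is lower ChR2 expression in your slices. Ai32 supplies one or two gene copies, whereas AAV usually delivers many, so your axons probably take longer to reach threshold under the same light. That can add a millisecond or two. A strong flash can still fire them reliably, and a delay that repeats on every sweep shifts the mean without adding jitter. With tight onsets and no failures, the gap doesn't suggest an extra synapse.

I'd check these in order:

1. Run an intensity series at a fixed pulse width in both labs. If your latency shortens towards theirs with brighter light, weaker drive is the explanation. Compare opsins too, since Ai32 carries ChR2(H134R) and theirs may be faster or more sensitive.
2. Record the flash with a photodiode on each rig and measure power at the specimen. A shutter or driver delay gives a fixed offset that brighter light won't remove.
3. Swap raw traces and analyse them with one script, because filtering and onset criteria shift latency, especially for small, slow currents.
4. Match spot size and position. Ai32 labels all cholinergic sources, whereas the virus labels only those injected, and spikes starting farther away add conduction time.

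If the gap survives, record light-evoked spikes cell-attached from cholinergic neurons in both preparations, or inject a few of your ChAT-Cre mice with their virus. For the replication itself, matching pharmacology and kinetics matter more than absolute latency. Report latencies separately by expression route, even if you pool other measures.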